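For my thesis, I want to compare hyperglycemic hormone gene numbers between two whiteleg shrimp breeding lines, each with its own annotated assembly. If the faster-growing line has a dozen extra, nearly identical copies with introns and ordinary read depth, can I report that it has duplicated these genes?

First find out what was repeated. This species carries multiple integrated copies of a large DNA virus whose hormone-like genes appear to pad that family's count. Introns and ordinary depth cannot exclude them.

In each assembly, align the copies' contigs and examine the entire shared block, possibly hundreds of kilobases, with protein and profile searches. Several viral genes around a copy, such as polymerase, capsid and envelope genes, mark it as virus-borne. Report those separately, leave copies on short contigs unassigned, and compare your lines using copies in distinct, ordinary shrimp DNA.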